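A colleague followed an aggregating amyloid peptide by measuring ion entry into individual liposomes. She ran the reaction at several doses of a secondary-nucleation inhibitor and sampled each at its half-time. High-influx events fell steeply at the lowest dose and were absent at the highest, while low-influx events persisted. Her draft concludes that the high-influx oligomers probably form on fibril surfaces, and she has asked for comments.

Establish when the high-influx population appears relative to fibril mass in uninhibited reactions. Sample from the early lag onwards at several monomer concentrations, and fit each histogram as H(n,t) = a(t)A(n) + b(t)B(n). Here n is ions per event, A and B are normalised references for the two populations, and a and b are their counts. A population that rises substantially before fibrils accumulate is likely to be primary.

The dose series cannot settle this, because an inhibitor that inactivates finished oligomers also erases their signal. The most sensitive population may therefore be primary while the true secondary product is merely reduced. Even with the word "probably", the conclusion is unsupported. For now, the draft should report abolished activity of unresolved origin.

Two further reactions should corroborate the timing. With about 2% seeds, enough to remove most of the lag, a primary product should become rare. With an unrelated secondary-nucleation inhibitor, it should persist. She should also treat preformed aggregates with her original inhibitor and count both populations, since neutralisation needs checking for each protein and inhibitor.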